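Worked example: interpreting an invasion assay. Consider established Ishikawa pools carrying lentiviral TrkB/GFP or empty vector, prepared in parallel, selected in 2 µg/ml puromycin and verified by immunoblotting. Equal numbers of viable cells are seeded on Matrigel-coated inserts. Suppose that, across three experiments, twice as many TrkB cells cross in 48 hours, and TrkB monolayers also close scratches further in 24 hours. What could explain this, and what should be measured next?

I first wonder whether transduction harmed the cells. To produce this result, it would have to halve the controls' performance selectively. These are established pools, transduced and selected in parallel, then seeded at equal viable numbers, so acute toxicity has passed and any lasting burden should be largely shared. Pooling also averages out integration effects. I can set that aside.

Could TrkB simply produce more cells? With a doubling time of roughly 30 hours in controls, the TrkB cells would need to double about every 18 hours to be twice as numerous at 48 hours. That is a large acceleration for a cancer line. Better growth or survival could contribute, but probably wouldn't explain everything, and faster scratch closure within 24 hours also points towards movement.

My reading is that TrkB overexpression increases motility and passage through Matrigel. I'd next measure viable cell numbers over 48 hours in the assay medium to size any growth contribution, and compare coated with uncoated inserts to see whether matrix penetration rises beyond migration alone. Measuring phospho-TrkB and testing reversal with a Trk inhibitor at a dose that spares viability would then show whether the effect needs kinase activity.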